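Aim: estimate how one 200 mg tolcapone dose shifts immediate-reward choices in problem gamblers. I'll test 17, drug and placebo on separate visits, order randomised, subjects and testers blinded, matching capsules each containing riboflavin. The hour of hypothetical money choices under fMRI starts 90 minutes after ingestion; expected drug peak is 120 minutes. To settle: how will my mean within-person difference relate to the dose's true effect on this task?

Let's put the drug and the task on one timeline. We measure from 90 to 150 minutes, straddling the expected peak at 120. Tolcapone's half-life is roughly two to three hours, so the half hour after the peak costs only about 10 to 15% of the concentration. It inhibits COMT directly, with no slow induction to wait for. Someone who absorbs it late could have lower exposure early in the task, but most people would need delays of an hour or more for us to miss much of the effect. At the other end, even two days between visits gives us roughly sixteen half-lives or more, and inhibition is reversible, so carryover should be negligible.

Next we ask whether subjects could recognise the drug and choose according to their expectations. Tolcapone's obvious clue is yellow urine, and riboflavin in both capsules supplies that colour on both visits. A single dose usually produces little subjective sensation, and the characteristic diarrhoea generally takes weeks of treatment. We can size what remains with rough, illustrative numbers. If three of the 17 recognised the drug and each shifted five percentage points in the same direction, our mean would move by less than one point. Even that requires a shared belief about what tolcapone should do to money choices. Appreciable bias would need widespread recognition, which is unlikely here, and asking for treatment guesses would let us check.

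We should also consider familiarity on the second visit. Randomised order cancels that in expectation, and with a nine-to-eight split, a five-point practice shift leaves only about 0.3 points.

So our mean within-person difference should be an approximately unbiased estimate of this dose's average effect on this task, in gamblers like these. It may land on either side of the truth through sampling error. If individual differences had a standard deviation of ten points, for example, our 95% interval would be roughly five points either way.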